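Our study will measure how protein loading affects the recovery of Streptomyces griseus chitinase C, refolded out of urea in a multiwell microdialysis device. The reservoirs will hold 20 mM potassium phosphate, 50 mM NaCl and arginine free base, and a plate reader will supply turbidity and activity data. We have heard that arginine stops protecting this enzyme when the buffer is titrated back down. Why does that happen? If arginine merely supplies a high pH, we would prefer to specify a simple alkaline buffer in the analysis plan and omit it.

The explanation is only partly known. Arginine free base moves 20 mM phosphate from pH 8 to approximately 10–10.5, and practical experience with this chitinase is that the alkalinity contributes to preventing aggregation. A conventional final pH adjustment removes that contribution. It has not been shown that high pH would work equally well without arginine.

The study will therefore retain arginine and leave the reservoirs untitrated. Omitting it would stake every well on an assumption, while neutralizing it would invite aggregation that we might then blame on protein loading.

1. Reservoir buffers will have their pH set before any arginine is present. The first will be set to 8.0 and receive 20 mM free base (3.48 g/L). The second will be set to 7.4 and receive 50 mM (8.71 g/L). No acid will follow. The hydrochloride will not be substituted, as it gives no rise in pH.
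2. Reduced, purified protein in fresh 6 M urea will undergo three successive twofold dilutions, stirred on ice, with diluent delivered at 0.5 mL/min. The diluents will contain 20 mM Tris-HCl pH 8 and 0.3 M NaCl, with 2 M, 1 M and 1 M urea in turn.
3. Half a volume of the first reservoir buffer, supplemented with 0.2 M arginine, will then be added. Starting concentrations will be chosen to give loadings between 0.2 and 0.5 mg/mL.
4. Wells will be dialysed cold against a large excess of the first buffer for 16 hours, followed by the second for 8 hours.
5. Turbidity will be read before centrifugation. Supernatants will be assayed at a common pH, and recovery will be calculated as activity per millilitre times recovered volume, divided by the milligrams loaded.

All loadings will be compared in these untitrated arginine buffers, and the report will give each buffer's measured pH both before and after the arginine addition.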